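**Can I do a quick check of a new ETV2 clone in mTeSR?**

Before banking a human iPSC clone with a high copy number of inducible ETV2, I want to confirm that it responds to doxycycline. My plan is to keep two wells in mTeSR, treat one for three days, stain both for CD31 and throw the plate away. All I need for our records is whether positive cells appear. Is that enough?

Yes, that will answer your question.

The medium would deserve attention if you needed a nearly pure endothelial culture without sorting. For high-copy clones induced directly, plain DMEM/F12 gives a larger endothelial fraction than mTeSR. Agreement between labs is incomplete on that point, so you would compare purity and yield in your own clone before producing cells for experiments.

Your plate is going in the bin after a yes-or-no reading, though. A responsive clone makes plenty of CD31+ cells in mTeSR, and some unconverted neighbors won't hide them. There is no later assay for those neighbors to contaminate. Keeping both wells in mTeSR also lets the untreated control stay in its normal growth medium.

Seed the wells at the same density and give one 1 µg/mL doxycycline for three days. Stain them together and image them with the same settings. If the treated well has clear CD31 staining at the cell borders and the control doesn't, record the clone as responsive and bank it from your uninduced stock.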